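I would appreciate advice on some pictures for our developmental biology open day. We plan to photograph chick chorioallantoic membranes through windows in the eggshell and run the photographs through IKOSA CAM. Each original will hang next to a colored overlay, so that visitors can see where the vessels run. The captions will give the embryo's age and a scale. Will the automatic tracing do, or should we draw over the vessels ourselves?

The automatic tracing will do well. The serious difficulty with this tool comes when it counts branches in fluorescence images of mouse skinfold chambers, where it can report up to about ten times a manual count behind a convincing overlay. You are showing the course of vessels in chick membrane, an image type it was trained on, and people judge its tracing of those photographs accurate in almost all cases. Its branch counts and lengths usually run high even there, but your display uses neither.

Take sharp, evenly lit photographs with as little glare as possible, and photograph a scale at the same magnification. Run the tool normally and export the overlays at full resolution. Choose a color that stands out against the red vessels, and give each pair the ordinary look over that you would give any figure before printing.

Crop the original and its overlay identically, add the age and scale bar, and mention that software drew the colored lines. Print the overlays as they come, without redrawing them.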